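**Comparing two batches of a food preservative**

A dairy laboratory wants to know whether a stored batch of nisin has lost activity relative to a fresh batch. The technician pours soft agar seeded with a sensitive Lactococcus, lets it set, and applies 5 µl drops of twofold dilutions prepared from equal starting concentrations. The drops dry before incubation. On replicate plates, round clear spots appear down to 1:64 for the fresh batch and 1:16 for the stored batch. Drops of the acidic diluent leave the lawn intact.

The position of a clear spot can mislead when molten agar is poured over a poorly diffusing peptide, because the flow may carry surface material into streaks and remote patches. Here the agar was solid before any nisin was applied. No overlay flowed across the samples, so each spot can be attributed to the drop placed there, and the ordinary endpoint calculation applies. Separate plates for each sample are unnecessary.

Take the greatest dilution that still gives definite clearing, using the same criterion for both batches. Activity in arbitrary units (AU) per milliliter equals the reciprocal of that dilution multiplied by 1,000 and divided by the drop volume in microliters.

The fresh preparation contains 64 × 1,000 / 5 = 12,800 AU/ml, and the stored preparation contains 16 × 1,000 / 5 = 3,200 AU/ml. The diluent control shows that acidity alone does not account for the clearing.

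Report that the stored batch retains roughly a quarter of the fresh batch's activity. This ratio is approximate because the series advances in twofold steps. Use more closely spaced dilutions if greater precision is needed.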